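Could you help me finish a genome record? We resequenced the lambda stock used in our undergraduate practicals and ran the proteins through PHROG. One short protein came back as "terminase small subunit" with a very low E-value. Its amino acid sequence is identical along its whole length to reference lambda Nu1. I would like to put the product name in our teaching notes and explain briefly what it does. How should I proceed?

Use the name as it stands. Trouble arises when a function rests solely on a family label that may itself be mistaken. An example is phrog_800, named a small terminase in September 2021, although in Kuttervirus it is a second candidate, sits with nucleotide metabolism genes and resembles deoxynucleoside kinase structures. That combination outweighs even an excellent family match.

Your protein, however, is identical to Nu1, whose role has been established by genetics and biochemistry. Its function does not depend on anyone having named a cluster correctly, so further structure searches would add nothing to this decision.

Here is the plan:

1. Enter the gene as Nu1 and the product as "terminase small subunit".
2. Cite the lambda reference record and the full-length identity as your evidence.
3. Keep the PHROG family number, release and score with your methods.
4. Tell the students that Nu1 binds the cos region of lambda DNA and works with the large subunit, gpA, which cuts the DNA and drives it into the head.

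You can then move on to the remaining genes.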